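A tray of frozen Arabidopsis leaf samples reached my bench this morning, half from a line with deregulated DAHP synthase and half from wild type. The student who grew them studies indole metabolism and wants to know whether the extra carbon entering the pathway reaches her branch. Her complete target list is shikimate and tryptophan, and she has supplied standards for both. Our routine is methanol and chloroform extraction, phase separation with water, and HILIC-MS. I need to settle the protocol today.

This genotype makes me think of arogenate. Plants with deregulated DAHP synthase can accumulate a great deal of it, and it turns into phenylalanine in an unbuffered extract. Prephenate similarly becomes phenylpyruvate. When phenylalanine or those precursors are being measured, that calls for a pH 10 phase separation and an alkaline final solvent.

Her list, however, contains only shikimate and tryptophan. Neither reaction makes or consumes them, and both compounds come through a water separation well. The phenylalanine ions that arogenate gives in the spectrometer also have a different mass from either target. Our routine is the right choice.

1. I will weigh 30–40 mg of frozen powder per plant, recording each weight.
2. I will add 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and leave the tubes on ice for an hour, with an empty tube as an extraction blank.
3. After centrifuging at 20,000 × g for 5 minutes at 4 °C, I will mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold water.
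4. I will vortex for 5 minutes, centrifuge again, freeze-dry up to 250 µL of upper phase and take it up in 100 µL of 80% methanol.
5. I will inject the samples in random order on the zwitterionic HILIC column, using our acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid.
6. I will identify both targets by mass and retention time and quantify them against her standards, checking matrix effects with a spiked extract and diluting anything above the calibration range.

After allowing for norvaline recovery, aliquot volumes and fresh weight, I can compare the genotypes directly. If tryptophan is higher in the deregulated line, I will report a larger tryptophan pool, with the usual reminder that pool size alone does not measure flux.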